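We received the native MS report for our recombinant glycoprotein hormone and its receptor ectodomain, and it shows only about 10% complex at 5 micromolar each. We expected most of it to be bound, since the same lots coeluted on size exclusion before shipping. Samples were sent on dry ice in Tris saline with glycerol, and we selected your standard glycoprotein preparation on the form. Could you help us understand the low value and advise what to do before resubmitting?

The 10% may well understate binding in your original material, so please don't make new protein yet. Taken literally, it implies a Kd near 40 micromolar for a 1:1 complex, which is hard to reconcile with clean coelution. The preparation is my first suspect, though the run record is needed to confirm exactly what was done.

1. The preparation may have altered the proteins. Native MS requires exchange into a volatile buffer, which can cause losses, and glycoprotein workflows may include glycan trimming, which can affect folding, solubility or binding. Ask us whether enzymes were used and whether concentrations were measured afterward. The fix is buffer exchange alone, into 150 to 200 mM ammonium acetate near pH 7.

2. The measurement may have undercounted the complex. Activation used to sharpen glycoprotein peaks can dissociate it, and broad complex signals are easily missed during deconvolution. Gentler settings and inspection of the raw spectrum would test this.

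3. Shipping may have damaged a partner. Carbon dioxide from dry ice can acidify samples, and glycoprotein hormone subunits can separate at low pH. Free subunits under gentle conditions would support this. Ship on cold packs if the proteins tolerate it, or seal the tubes in a gas-tight pouch.

The quickest way to distinguish these is size exclusion on a retained aliquot, any leftover shipped material, and the prepared sample, all loaded near 5 micromolar. The first stage that loses coelution locates the problem. If all three coelute, suspect the measurement. If none does, your original run may simply have been more concentrated.

For resubmission, send about 50 microliters of each partner at 20 micromolar or more, plus some purified complex, with minimal glycerol. Write "no glycosidase treatment" on the form and request a titration from 1 to 20 micromolar. If the intact glycans prevent resolution, SEC-MALS can confirm the complex, and SPR can measure affinity.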